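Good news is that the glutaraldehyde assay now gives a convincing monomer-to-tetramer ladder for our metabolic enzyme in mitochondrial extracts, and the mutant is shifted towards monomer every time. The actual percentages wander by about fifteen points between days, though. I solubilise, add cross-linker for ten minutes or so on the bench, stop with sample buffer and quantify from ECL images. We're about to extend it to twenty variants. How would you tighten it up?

I'd fix the reaction timing and quench first, then the detection. Ten minutes or so at bench temperature gives variable cross-linking, and ECL easily distorts band ratios.

1. Standardise the extract at, say, 0.5 mg/mL in HEPES or phosphate, with a fixed detergent concentration and solubilisation time, because dilution can shift the equilibrium.
2. Dilute single-use aliquots of EM-grade glutaraldehyde just before use. Titrate once around your current dose and choose one that separates wild type and mutant well.
3. React for exactly ten minutes in a 25 °C block, staggering starts and stops.
4. Quench with 100 mM glycine or Tris, pH 8, for 15 minutes before adding sample buffer, then heat every set identically.
5. Use gradient gels, a fixed transfer and fluorescent secondaries, checking linearity with a dilution series. If you stay with ECL, use unsaturated camera exposures.
6. Put wild type, your mutant and an uncross-linked control on every gel. Report monomer as a fraction of the whole lane, relative to that gel's wild type.

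Before scaling up, run one aliquoted extract on three days, then rerun those reactions together on one gel. Scatter that remains comes from the reaction, and scatter that disappears came from blotting.

Randomise variants across three independent preparations. Confirm interesting ones by blue native PAGE, especially lysine substitutions or variants with very different expression.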